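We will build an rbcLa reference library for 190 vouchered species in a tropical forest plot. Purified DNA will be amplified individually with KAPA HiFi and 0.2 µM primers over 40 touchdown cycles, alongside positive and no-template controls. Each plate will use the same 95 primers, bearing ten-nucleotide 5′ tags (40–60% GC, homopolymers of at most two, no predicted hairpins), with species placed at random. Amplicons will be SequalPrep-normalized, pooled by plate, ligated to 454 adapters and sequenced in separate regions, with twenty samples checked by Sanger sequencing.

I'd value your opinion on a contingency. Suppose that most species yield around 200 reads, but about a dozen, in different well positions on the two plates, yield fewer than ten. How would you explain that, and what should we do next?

The obvious reading is that these dozen samples amplified poorly because of their templates, through inhibitors such as polyphenols or polysaccharides, degraded DNA, or mismatches at the rbcLa primer sites. SequalPrep evens out abundant products but cannot bring up a weak one. A fall from 200 reads to fewer than ten is far beyond sampling noise.

The tags could undo that reading if some of them impaired PCR, ligation or sequencing. However, each tag is used on both plates, so a bad one should fail twice, in the same position given the same primer layout. Your failures fall in different positions, meaning that each affected tag worked with another species. The screening of tag sequences makes a twentyfold bias less likely still.

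Sample-specific amplification failure therefore holds, and the tags need no redesign. Check the twelve products on a gel, then repeat the PCRs with neat and tenfold-diluted DNA. Re-extract those that still fail, try alternative rbcL primers if they cluster taxonomically, and Sanger-sequence the recovered products to complete the library.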